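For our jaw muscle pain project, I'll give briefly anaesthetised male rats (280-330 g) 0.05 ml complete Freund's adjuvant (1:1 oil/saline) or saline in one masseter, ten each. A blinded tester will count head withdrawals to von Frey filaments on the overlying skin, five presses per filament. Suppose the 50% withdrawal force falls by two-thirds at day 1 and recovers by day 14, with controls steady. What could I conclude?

Let's start with where the injection goes. Our 50 µl makes a sphere roughly 4.5 mm across, in a muscle weighing very roughly a gram and only several millimetres thick. A well-placed dose therefore sits mainly in muscle, and the oil keeps it there. Swelling develops over hours and anaesthesia clears in minutes, so day 1 catches established inflammation in an alert animal. Needle injury and repeated testing are shared with the saline rats, whose thresholds stay steady.

Now we follow the force. The filament crosses roughly a millimetre of skin before loading the muscle, so could we be measuring sensitised skin? Fine filaments delivering a gram or so mainly test skin, whereas stiff ones delivering tens of grams also compress the tissue underneath. If our threshold went from, say, 60 g to 20 g, both layers would be loaded throughout. For skin inflammation alone to explain that, substantial adjuvant or mediators would have to escape the muscle and dominate the response, which is less likely than the main depot driving it. Referred skin sensitivity through shared trigeminal neurons is more plausible, but that is still a consequence of muscle inflammation. It limits what we can say about which nerve endings trigger withdrawal, while leaving the cause intact.

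We should also compare the two recovery times. Adjuvant oil can persist for weeks, so normal thresholds at day 14 needn't mean that the muscle has healed.

We can conclude that adjuvant injected into the masseter produces marked, reversible mechanical hypersensitivity over that muscle, with thresholds at about a third of baseline on day 1 and recovered by day 14. That supports using it as a model of inflammatory jaw muscle pain. If we later want to claim tenderness of muscle afferents specifically, we would test whether the drop survives numbing only the overlying skin.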